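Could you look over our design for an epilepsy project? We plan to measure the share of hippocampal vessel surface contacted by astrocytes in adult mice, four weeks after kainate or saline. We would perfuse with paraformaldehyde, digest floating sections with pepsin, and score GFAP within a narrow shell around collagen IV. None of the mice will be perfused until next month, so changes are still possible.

Your shell will exist only where collagen IV stains. In the cortex of perfusion-fixed adult rats, that stain is very often weak or missing on GFAP-rich segments, pepsin notwithstanding. It is unproven in mouse hippocampus, but you shouldn't count on being exempt.

1. Prepare a few kainate and saline mice early. Co-stain GFAP, collagen IV and an endothelial marker such as CD31, making sure it is still continuous after digestion.
2. In confocal stacks, tally collagen-negative lengths among GFAP-rich and GFAP-poor vessels of comparable width and depth.
3. If there are gaps, try building the shell around a cold-perfused fluorescent dextran–acrylamide cast. In mouse brain it marks almost all CD31-positive vessel area and preserves GFAP staining. Confirm both properties in your kainate animals.
4. Avoid defaulting to injected or perfused tomato lectin, which can miss around two-fifths of that area in mice. Gelatin–FITC–albumin perfusion is also a poor default, since it reduces their GFAP-positive area.

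Hold the main perfusions until this pilot is read, because a cast has to go in at that stage.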